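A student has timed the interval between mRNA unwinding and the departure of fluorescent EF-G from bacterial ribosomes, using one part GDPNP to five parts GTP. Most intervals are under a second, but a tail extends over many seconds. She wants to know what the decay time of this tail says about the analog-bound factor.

Vary R, the GDPNP:GTP ratio, over three or more values at fixed total nucleotide, fitting the tail's weight and bleaching-corrected lifetime separately each time.

To see why, suppose analog leaves ribosome-bound EF-G after a mean time τ0. The pocket quickly refills, capturing analog with efficiency a relative to GTP. GTP wins, permitting release, with probability 1/(1 + aR). Escape therefore takes 1 + aR attempts on average, giving τ ≈ τ0(1 + aR).

This model is unvalidated, but testable. Exchange predicts a lengthening tail, whereas departure with analog bound predicts only a heavier one. A single mixture cannot distinguish them.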